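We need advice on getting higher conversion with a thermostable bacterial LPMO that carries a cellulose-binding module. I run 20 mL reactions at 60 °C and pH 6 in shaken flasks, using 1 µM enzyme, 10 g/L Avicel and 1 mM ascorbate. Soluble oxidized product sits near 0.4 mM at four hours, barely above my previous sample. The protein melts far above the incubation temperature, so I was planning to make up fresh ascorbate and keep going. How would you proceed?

A time course like yours can arise when the LPMO stops working before its supplies run out. A high melting temperature does not prevent this, because the damage is probably oxidative. Even after four aerated hours at 60 °C, there may be enough reductant and cellulose for new enzyme to resume work. The key is therefore to try enzyme with nothing else.

1. Establish that production has stopped by comparing two well-spaced samples, such as those from hours two and four.
2. Work out product divided by initial ascorbate. Yours is 0.4/1, or 0.4. At about one ascorbate per cut, a value approaching one would suggest exhaustion. Yours leaves room for a reserve, though side reactions also draw on it.
3. Consider oxidized sites still on the Avicel. Enzymes with binding modules can release nearly all their products at this loading, but if yours releases less, the ratio understates consumption.
4. Dispense five equal, well-mixed portions. Add nothing to A, 1 µM enzyme to B, 1 mM ascorbate to C, both to D, and 10 g/L Avicel plus 1 mM ascorbate to E. Use fresh, copper-loaded enzyme with excess copper removed, since free copper could change the outcome.
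5. Shake them under the same conditions for about 20 hours. Filter, digest the soluble products with an endoglucanase, and determine oxidized dimers and trimers by chromatography.
6. Correct each value for dilution and subtract A. If B rises while C and E do not, enzyme inactivation caused your plateau.
7. In that case, supplement your flasks with enzyme only, unless D exceeds B. D can come out lower, probably because extra ascorbate yields excess hydrogen peroxide that attacks the new protein.
8. Run the split again before another addition, as the reductant cannot last indefinitely.

The peroxide explanation is unconfirmed, and the size of the penalty depends on the enzyme, so rely on your own comparison of B and D.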